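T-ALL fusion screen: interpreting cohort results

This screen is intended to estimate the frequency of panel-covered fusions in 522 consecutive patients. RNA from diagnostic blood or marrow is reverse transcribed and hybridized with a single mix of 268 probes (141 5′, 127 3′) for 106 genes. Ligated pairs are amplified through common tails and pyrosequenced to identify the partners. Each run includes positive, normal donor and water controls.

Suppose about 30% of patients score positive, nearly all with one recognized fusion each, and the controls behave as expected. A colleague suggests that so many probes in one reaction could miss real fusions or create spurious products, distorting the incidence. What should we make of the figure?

Your probes could in principle form about 18,000 pairings, so the question is fair. However, a pair amplifies only after ligation, which requires both probes to sit side by side on a cDNA, and sequencing then identifies the partners. Random ligation would give scattered, implausible pairings, often several per sample, and should appear in the normal donor controls too. One recognized fusion in nearly every positive patient, with clean controls, leaves little room for that.

Competition is also unlikely to hide many fusions. Probes are in excess, unligated ones do not amplify exponentially, and the common tails avoid competition among different primers. Diagnostic samples are usually rich in blasts, so the true product is abundant and has few rivals. Shifting the estimate by five points would take about 26 missed patients. An occasional degraded or blast-poor sample is plausible, but nothing here suggests losses on that scale.

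I would accept about 30%, or roughly 157 patients, as the frequency of panel-covered fusions, with a 95% interval of about 26 to 34%. Junctions outside the panel and rearrangements that produce no fusion transcript fall outside that figure by design.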